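## Papaverine can make blue food dye harder to see

In two-choice *Drosophila* feeding assays, each food carries a dye, and gut color shows what a fly ate. A test compound can interfere with that label: food containing papaverine, a bitter alkaloid, appears to make indigo carmine (blue) less visible over time. The evidence is thin, and it isn't established how large or fast the loss is, or whether it happens in the food or the gut.

Papaverine itself is a possible cause, although the dye might instead fade through heat, light or oxidation during preparation and storage.

## Why a dye swap would not cancel fading

The usual control is to swap the dyes on half the plates and average the results. This balances dye preference, but it assumes that both dyes stay detectable in both foods.

If the blue from papaverine food becomes undetectable, flies that ate only that food look unfed, and flies that ate both foods seem to have eaten only the plain one. Avoidance would then look stronger, and fewer flies would appear to have fed. Averaging these plates with an equal number of unaffected ones only halves the error.

## Keep papaverine in the red food

A workable approach is to skip the swap. On every test plate, put sulforhodamine B (red, 0.5 mg/mL) in the papaverine food and indigo carmine (0.25 mg/mL) in the plain sucrose. Conditions that give scorable flies are 200 mM sucrose and 0.75% agarose in both foods, with 2 mM papaverine hydrochloride in the red one. Flies feed for two hours at 25°C in the dark, and are then frozen and their abdomens dissected for scoring.

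A fixed assignment confounds dye preference with food preference, which matters more for absolute avoidance than for differences between groups tested alike. Include plates offering red sucrose against blue sucrose to estimate dye preference.

To check your own food, photograph blue droplets from one batch with and without your highest papaverine dose, both fresh and after your usual storage and assay time. Weaker blue with papaverine means your food is affected, though this comparison does not test loss in the gut.

## When to keep swapping dyes

It isn't established whether the problem extends beyond papaverine and indigo carmine in sucrose-agarose food to other compounds, dyes or foods.

With other compounds, keep swapping dyes as long as both stay visible. With papaverine, default to red in the papaverine food and blue in the plain sucrose.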